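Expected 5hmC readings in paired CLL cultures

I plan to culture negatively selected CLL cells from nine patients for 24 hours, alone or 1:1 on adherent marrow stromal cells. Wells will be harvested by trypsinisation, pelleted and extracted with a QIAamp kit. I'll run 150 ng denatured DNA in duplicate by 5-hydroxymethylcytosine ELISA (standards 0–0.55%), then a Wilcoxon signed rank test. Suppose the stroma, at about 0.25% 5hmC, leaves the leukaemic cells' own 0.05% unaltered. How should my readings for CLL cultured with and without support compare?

Supported cultures should read roughly 0.15%, against 0.05% for CLL alone, an apparent threefold rise with no change in the leukaemic cells.

Trypsin releases the stroma too, so about half the extracted DNA will be stromal, and the ELISA averages 0.25% and 0.05%. Stromal growth or higher DNA content would push the reading higher still. All nine pairs would probably rise, giving a misleading two-sided Wilcoxon p of about 0.004.

Purify the CLL cells from both arms before extraction, for example by CD19/CD5 sorting, and check purity, since even 10% stromal DNA would give 0.07%. Once properly purified, both should read about 0.05%.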